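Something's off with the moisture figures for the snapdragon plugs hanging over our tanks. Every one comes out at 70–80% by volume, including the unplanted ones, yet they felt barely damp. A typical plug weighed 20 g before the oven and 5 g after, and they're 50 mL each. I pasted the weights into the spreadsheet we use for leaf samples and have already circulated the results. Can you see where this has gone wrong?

The leaf spreadsheet is almost certainly reporting water as a percentage of fresh weight. Your typical plug lost 15 g, and 15 divided by 20 is 75%, right in the middle of your range. For moisture by volume, divide the 15 mL of water by the 50 mL plug, which gives 30%. That is consistent with a barely damp feel. The dry material is so light that even a little water makes up most of the weight, planted or not.

Your weights should still be good, so you can put this right without repeating anything:

1. Click on a result cell and check the formula. I expect you'll find (fresh weight minus dry weight) divided by fresh weight.

2. In a separate copy, change it to 100 × (wet weight minus dry weight) / plug volume, using grams and millilitres. Check that 20 g, 5 g and 50 mL return 30%.

3. Recalculate every plug from its raw weights, because no single correction factor will convert the old percentages. If all the dry weights are near 5 g, your 70 to 80% becomes roughly 23 to 40%, so the plugs vary more than they seemed to.

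4. Redo any graphs and statistics, and revisit any decision to cut watering or move the plugs.

5. Send a short correction now, before anyone acts on the figures. Once you've checked the formula, you could write: "The plug moisture values I circulated were percentages of fresh weight, mislabelled as percentages by volume. A typical plug is 30% by volume rather than 75%, so the results do not indicate waterlogging. The raw weights are unaffected, and a corrected file will follow."

Save the new version as a substrate template, with a plug volume column and the basis spelled out in the result heading. For a quick mental check on these 50 mL plugs, just double the grams lost in the oven to get the percentage by volume.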